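Colony immunoblots are used to show how much protein Pichia yeast secrete when methanol induces their AOX1 promoter. Omitting methanol ought to provide a blank, yet a strong producer can stain fully. A trickle of expression probably builds up on the membrane until detection saturates.

Making Toxoplasma dependent on uracil is intended to stop it multiplying in a host. A strain that fails to grow in unsupplemented culture can nevertheless expand slowly in immunodeficient mice, probably by scavenging traces. In both cases, something counted as zero remains active enough to change the outcome.

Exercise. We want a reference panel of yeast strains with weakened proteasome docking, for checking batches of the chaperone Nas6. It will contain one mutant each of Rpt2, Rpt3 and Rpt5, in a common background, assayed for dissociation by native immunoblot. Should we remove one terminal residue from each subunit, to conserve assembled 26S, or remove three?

Solution. The first option assumes that the gentlest disruption amounts to absence. Wherever function is only reduced, the remnant may carry the system through the test. Each tail docks by a three-residue HbYX motif, so removing one residue resembles withholding methanol or uracil, and continued docking resembles the unwanted staining or growth. The retained tyrosine may be responsible, although this is unproven. A resistant strain could make us reject good Nas6 or declare that tail unimportant.

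Analogy cannot tell us which tails will behave this way. It happens that Rpt3 and Rpt5 become sensitive after losing one residue, whereas Rpt2 does so only after losing the motif.

Choose the three-residue deletions. All are viable and retain enough 26S, so conserving material is no reason to go milder. Test each batch at 0, 0.1 and 1 µM in 1 mM ATP and 5 mM magnesium chloride, beside wild type. Expect Rpt2 to be the weakest responder, and allow it up to 10 µM.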